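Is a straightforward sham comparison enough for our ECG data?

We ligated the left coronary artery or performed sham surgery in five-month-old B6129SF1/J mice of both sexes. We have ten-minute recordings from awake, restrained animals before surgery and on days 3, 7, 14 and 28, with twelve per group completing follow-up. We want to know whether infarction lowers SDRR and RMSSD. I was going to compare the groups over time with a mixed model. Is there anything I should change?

Your plan is sound. This design runs into trouble with C57BL/6 mice, whose variability under restraint is already so low that even a large infarct may barely reduce it. Yours are C57BL/6 × 129 F1 hybrids. That cross tends to start three to four times higher, leaving room for a fall of roughly 60–80%. Its cost is the loss of about half the infarcted animals, but you already have your survivors. Go ahead as usual.

1. With group labels hidden, inspect the R-peak detection. Exclude movement artefacts and intervals on either side of ectopic beats, using one rule throughout.

2. Take equal lengths of clean recording. Calculate SDRR as the standard deviation of the RR intervals. For RMSSD, square each difference between adjacent intervals, average the squares and take the square root. Do not take differences across gaps.

3. Plot each animal's values, including its preoperative baseline. Laboratories have had mixed results with these readouts, so use the plot to check your own starting level and its stability in shams.

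4. Fit the postoperative values with group, day, their interaction, sex and baseline as fixed effects and mouse as a random effect. Take logarithms if the spread grows with the mean.

5. Report the infarct-to-sham difference or ratio at each visit with a confidence interval, allowing for multiple comparisons. Your fall may be smaller than the figure above, which is an extrapolation for purchased hybrids against shams.

6. Report deaths by group, and keep the recordings made before an animal died.

7. Show mean heart rate too, remembering that an unchanged rate does not prove unchanged autonomic tone.

Your schedule already avoids the first postoperative day, when surgery and analgesia distort the recording. You have no reason to change the animals or repeat the experiment.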